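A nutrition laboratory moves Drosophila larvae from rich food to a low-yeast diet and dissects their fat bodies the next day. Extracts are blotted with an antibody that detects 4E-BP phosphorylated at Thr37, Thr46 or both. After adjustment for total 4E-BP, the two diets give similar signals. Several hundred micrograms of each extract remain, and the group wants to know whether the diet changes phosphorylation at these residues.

Capture the digested phosphopeptides with that same antibody, and measure the one-phosphate and two-phosphate forms individually by mass spectrometry. The reason follows from how the band arises.

Suppose every recognised molecule contributes equally. With M singly and B doubly phosphorylated molecules, signal is proportional to M + B. Removing one phosphate from x double molecules gives (M + x) + (B − x), which is still M + B. Real dephosphorylation can therefore leave no trace.

Mass does register the conversion, as a loss of 79.97 Da, provided digestion keeps both sites on one peptide. The epitope must also survive for capture. Each peak then equals amount multiplied by an unknown recovery and ionisation efficiency. A heavy synthetic twin shares that efficiency, so adding equal amounts to every digest before capture cancels it. For each form:

Fold change = (light/heavy on low yeast) ÷ (light/heavy on rich food).

Divide by the corresponding change in a separately captured, unmodified 4E-BP peptide. The algebra shows only that concealment is possible; these two results reveal whether it happens in fat body.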